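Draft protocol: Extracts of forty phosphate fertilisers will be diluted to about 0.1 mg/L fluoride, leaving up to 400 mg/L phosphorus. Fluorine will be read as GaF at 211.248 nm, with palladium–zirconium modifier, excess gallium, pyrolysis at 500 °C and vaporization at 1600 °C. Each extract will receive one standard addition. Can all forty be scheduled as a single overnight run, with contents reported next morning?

Comments: Fluorine loss during pyrolysis is the obvious fear, but it becomes substantial above 700 °C, well beyond your setting.

Vaporization, however, is set high with no milder comparison, and a step driven past its optimum often favours unwanted chemistry. When lysine hydrochloride quenches the cross-linker glutaraldehyde, a large excess forms the coloured product more slowly, probably because of the accompanying salt.

Your excess is heat, which intensifies a phosphate spectrum overlapping the GaF line. The richest extracts could read about half again too high, and standard addition cannot remove overlap, so the night would be wasted.

Use only the heat needed to form GaF efficiently. Before booking the run:

1. Scan standards and extracts from 1000 to 1600 °C.
2. Work just above the GaF maximum, typically at 1300 °C.
3. Check recovery with and without phosphate, which can still add a fifth.
4. Dilute further if structured background persists, as far as the blank permits.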